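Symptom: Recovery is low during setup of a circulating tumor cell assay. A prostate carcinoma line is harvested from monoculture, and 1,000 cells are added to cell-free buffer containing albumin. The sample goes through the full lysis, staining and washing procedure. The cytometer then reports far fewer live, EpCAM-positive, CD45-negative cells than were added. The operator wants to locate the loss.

Most people would first check the spins and washes, and that is the right place to start. A CD45-negative gate can cause losses when tumor cells have spent hours among leukocytes and picked up CD45 from their vesicles, as can happen in patients. These cells went from monoculture into cell-free buffer. They had no source of CD45, so keep the usual gate.

Recount the stock and check the dilution. Then prepare matched aliquots and measure them before processing, after lysis and after each wash, adding counting beads just before acquisition. Calculate cells per aliquot as (cell events / bead events) × beads added. The largest drop identifies the step to fix.

If cells vanish during washing, use low-binding tubes and leave more liquid above the pellet. If they are present but dead, harvest more gently and check the lysis time. If they are alive but outside the gate, check scatter limits, compensation and EpCAM staining. Repeat the complete procedure after the correction to confirm that recovery has improved.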